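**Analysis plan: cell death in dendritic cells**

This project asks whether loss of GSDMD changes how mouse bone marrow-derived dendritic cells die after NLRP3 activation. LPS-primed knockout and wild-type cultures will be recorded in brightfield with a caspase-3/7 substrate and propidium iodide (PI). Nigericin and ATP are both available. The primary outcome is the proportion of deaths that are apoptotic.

**Stimulus.** The primary analysis will use 5 mM ATP. Nigericin can give GSDMD-deficient macrophages a swollen, necrotic appearance despite apoptotic caspase activity, probably through an osmotic action. The same effect here could conceal a real difference between genotypes.

**Pilot.** Support for this choice comes from macrophages and is inconsistent across laboratories. We will first compare both stimuli in dendritic cells, checking morphology against caspase-3 and caspase-8 cleavage.

**Measurement.** Images will be acquired at baseline, immediately after stimulation and every few minutes for over two hours. Because pyroptosis also generates substrate signal, positivity alone will assign no category. We will compute each cell's lag as PI onset minus substrate onset, taking the wild-type distribution as the window of simultaneity.

**Classification.** Shrinkage and fragmentation with a positive lag beyond that window will define apoptosis, regardless of subsequent lysis. Swelling with a lag inside it will define primary lysis. Discordant cells will be reported as ambiguous.

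**Control.** ATP-treated cultures with NLRP3 inhibited will identify inflammasome-independent changes. Reversible blebbing will not count as death.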